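If stress transcripts are equally abundant in tissue dissociated warm and on ice, a quick reader concludes that they were there in the animal. But chilled cells still transcribe heat shock genes, so both preparations can contain the same artefact. Labelling the RNA made during dissociation helps to expose it.

A second apparently gentle control is yeast that has been washed without vortexing. In cells displaying the adhesin Als5p, simply pelleting and resuspending increases stickiness, probably by clustering the protein. The proper baseline is a culture that was never spun.

In each case, milder handling still provokes cells that remain capable of responding.

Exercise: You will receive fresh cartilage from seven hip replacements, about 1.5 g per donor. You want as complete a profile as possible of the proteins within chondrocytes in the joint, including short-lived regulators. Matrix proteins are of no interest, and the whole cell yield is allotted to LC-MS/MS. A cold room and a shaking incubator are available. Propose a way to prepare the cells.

Solution: Removing the matrix is this experiment's dissociation or wash, and live chondrocytes react to it. Overnight digestion inflates HMOX1 and MMP3, making the joint seem more stressed than it was. The counterpart of using ice or skipping the vortex is a short digest with a translation inhibitor. That leaves degradation running, so short-lived regulators would be underestimated or missed.

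Unlike the yeast wash, digestion can't be omitted. However, the cells needn't be alive for it, so lightly fix the tissue first. Treat freshly cut fragments with 0.1% paraformaldehyde for 2 hours at 4°C and wash in PBS. Incubate at 37°C in 0.1% pronase for 1 hour, then in 0.1% type I collagenase overnight with agitation. Strain the released cells at 100 µm, wash thoroughly and lyse in 5% SDS. Digest with trypsin on S-Trap columns and use data-independent acquisition, expecting to quantify about 7,000 proteins.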